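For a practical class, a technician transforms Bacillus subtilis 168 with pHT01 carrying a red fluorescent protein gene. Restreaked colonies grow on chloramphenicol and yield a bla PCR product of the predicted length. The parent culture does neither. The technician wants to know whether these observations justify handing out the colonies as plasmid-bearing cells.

A band arises from template either inherited or introduced. Resistance arises from a marker either replicating freely or recombined into the chromosome, and efficient recombination requires shared sequence.

In WB800 and WB800N, both ambiguities exist: a chromosomal pBR322 derivative supplies bla, the ColE1 origin, partial tetA, and cat (neo-disrupted in WB800N), so free plasmid must be demonstrated directly.

Strain 168 lacks that insertion. The template was therefore introduced, and without substantial homology, replication is the expected way to keep it. The usual reading holds, and the technician can distribute the colonies.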